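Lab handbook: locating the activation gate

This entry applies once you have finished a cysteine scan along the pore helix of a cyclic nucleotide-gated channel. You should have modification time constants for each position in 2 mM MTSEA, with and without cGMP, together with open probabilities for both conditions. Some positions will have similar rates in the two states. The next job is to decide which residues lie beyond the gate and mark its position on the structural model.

1. Hold off assigning the gate. At 2 mM, modification may be nearly saturated, perhaps limited by slow cysteine exposure, so similar rates need not mean similar access.
2. Repeat both states at 0.1 mM and unchanged pH, going lower until both rates respond. This matters most, because near saturation even tenfold less reagent may slow modification only twofold.
3. Interleave reagent-free sweeps, read inhibition after washout, and keep free cysteine on the opposite side of the membrane. These precautions address rundown, reversible block and reagent crossover.
4. For each state, fit τ = a + b/C, where C is reagent concentration. Leave a free, because it estimates the minimum time constant. The half-saturating concentration is b/a, and negligible a permits ordinary bimolecular scaling.
5. Check that the ratio of open to closed rates holds on dilution. If it shifts, dilute until it settles, since a saturated ratio can misplace the gate.
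6. Compare that ratio with the change in open probability before marking the model, because occasional openings can explain apparent closed-state modification.
7. Repeat for each position. Support for saturation is sparse and its mechanism is unproven, so parameters cannot be borrowed between sites.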